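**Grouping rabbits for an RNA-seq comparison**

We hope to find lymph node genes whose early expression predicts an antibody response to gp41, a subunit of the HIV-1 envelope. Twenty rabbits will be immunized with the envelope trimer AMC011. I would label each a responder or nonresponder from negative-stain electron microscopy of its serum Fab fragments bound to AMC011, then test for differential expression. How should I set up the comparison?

**Best answer**

Get the labels right before fitting anything. In AMC011-immunized rabbits, some animals that look gp41-negative on AMC011 show gp41 antibodies on the related trimer AMC009. Expect the second trimer to add responses in a sizable minority. Putting those responders in your negative group can blur real expression differences or produce misleading ones, and deeper sequencing won't repair that.

Prepare two separate complexes for every rabbit, one with each trimer. Incubate 15 µg of trimer with 1 mg of Fab overnight, purify by size-exclusion chromatography, and image. This doubles your Fab use and microscopy. You still need AMC011, as AMC009 misses some gp41 responses along with those on the gp120 subunit.

Call a rabbit a responder if either map shows a gp41 Fab. Name the other group "not detected with these probes," because it is unsettled whether two trimers find every response. Run the expression comparison with each trimer's labels to see how much the gene list depends on the probe, and use the combined labels for your primary analysis.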